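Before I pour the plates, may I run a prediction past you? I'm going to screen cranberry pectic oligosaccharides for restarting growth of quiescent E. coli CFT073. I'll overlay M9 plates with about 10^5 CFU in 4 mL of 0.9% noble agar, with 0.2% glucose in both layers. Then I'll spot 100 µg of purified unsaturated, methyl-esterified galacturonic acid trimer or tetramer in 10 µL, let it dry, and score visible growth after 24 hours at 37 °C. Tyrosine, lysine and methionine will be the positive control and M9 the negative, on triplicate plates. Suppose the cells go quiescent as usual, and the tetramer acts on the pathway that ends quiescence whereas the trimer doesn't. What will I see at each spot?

Your sugar spots differ from the M9 spot in carrying extra carbon, so I first considered whether feeding could mimic release from quiescence. The overlay alone already holds 8 mg of glucose, and the agar beneath a spot contains roughly several times more glucose than your 100 µg addition. These cells are not short of carbon, and E. coli is poorly equipped to break down methyl-esterified pectic oligomers. Feeding would also have to favour the tetramer over an equal mass of a very similar trimer, which is unlikely.

Equal masses also mean roughly a quarter fewer tetramer molecules, but that would matter only near the activity threshold. Each spot starts above roughly 10 mM, and although diffusion will dilute it, the compound should stay within about a centimetre over the day.

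I expect a visible patch of growth or crowded small colonies at the tetramer spot, fading outwards, and a clear growth zone around the tyrosine, lysine and methionine mixture. The trimer and M9 spots should look like the surrounding quiescent overlay, with no growth beyond an occasional stray colony. Go ahead and pour them.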